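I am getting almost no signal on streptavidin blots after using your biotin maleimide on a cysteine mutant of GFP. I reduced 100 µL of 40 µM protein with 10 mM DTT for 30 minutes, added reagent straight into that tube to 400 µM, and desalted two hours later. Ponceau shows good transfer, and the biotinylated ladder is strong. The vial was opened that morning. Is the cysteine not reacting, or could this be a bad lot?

The DTT almost certainly consumed the reagent before it could label your protein. At 10 mM, DTT supplies 20 mM thiol, which is 50 times your maleimide and 500 times your engineered cysteine. A good lot would fail under those conditions too, and your Ponceau and ladder show that transfer and detection are working.

Reduce as before, then remove the DTT by exchanging into PBS with 1 mM EDTA at pH 7.0 to 7.2. Use two spin desalting columns in succession, since even 1% carryover leaves enough thiol to consume half the reagent. Immediately add biotin maleimide to 400 µM from a fresh stock in anhydrous DMSO, keeping the solvent below 5%. Leave it for one to two hours at room temperature, quench with 5 mM DTT, and desalt. If you still have the first sample, you can reuse it, because its cysteine should be unmodified.

Alternatively, reduce with 0.2 mM TCEP if you're short of protein and want fewer column steps, provided a nonreducing gel shows that it clears any disulfide dimer. TCEP also reacts with maleimides, so either desalt once or raise the reagent to about 1 mM.

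Run two controls alongside the repeat. BSA that hasn't been exposed to reductant has a partly free cysteine and will test the reagent. GFP without your mutation will show any background from its two native cysteines. If BSA labels and the mutant doesn't, label a little mutant after denaturing it in SDS. Signal only after denaturation suggests a buried site, although the native cysteines will contribute too, so confirm the mutation by sequencing and consider moving it to an exposed loop or terminus. If BSA also fails with a fresh stock, contact technical support with the lot number.

To measure how much is labeled, add excess streptavidin to a boiled, cooled gel sample and run it without reheating. The fraction of the GFP band that shifts on Coomassie gives you the efficiency, which a blot can't.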